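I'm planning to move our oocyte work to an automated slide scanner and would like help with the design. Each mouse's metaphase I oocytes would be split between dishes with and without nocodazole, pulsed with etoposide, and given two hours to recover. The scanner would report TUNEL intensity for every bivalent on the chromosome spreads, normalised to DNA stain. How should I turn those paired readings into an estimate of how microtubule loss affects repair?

Build the estimate on a comet assay. In these oocytes, TUNEL falls further during recovery with nocodazole than without it, although substantial DNA damage remains. Your scanner would measure that misleading drop very precisely, and neither pairing nor normalising to DNA would remove it. Controls will look reassuring too, since the drug leaves undamaged chromosomes normal and still allows TUNEL to rise straight after etoposide.

1. Divide each batch into undamaged, freshly damaged and recovered oocytes, each with and without nocodazole. Pool mice if one cannot supply all six groups.
2. Set aside oocytes from every group before making spreads, and run alkaline comets on them.
3. For each replicate and drug condition, calculate the fraction of tail signal remaining as (recovered − undamaged)/(freshly damaged − undamaged).
4. Add neutral comets if your claim concerns double-strand breaks, because the alkaline version also detects single-strand and alkali-labile lesions.

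Use the scanner to confirm that etoposide caused damage. Make the paired comparison on the comet fractions, and credit nocodazole with better repair only if its fraction is smaller.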